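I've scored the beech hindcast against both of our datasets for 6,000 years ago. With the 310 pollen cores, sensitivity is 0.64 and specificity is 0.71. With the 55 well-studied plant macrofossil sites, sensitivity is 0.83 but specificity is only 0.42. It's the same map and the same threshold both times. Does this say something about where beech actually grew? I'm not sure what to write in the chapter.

It probably says more about how the two records detect beech than about where it grew. Macrofossils are strong evidence of local presence but weak evidence of absence, so sites where beech grew without leaving remains count against the model and lower specificity. Pollen can arrive from beyond the range, creating apparent presences that lower sensitivity. Together, these would produce your pattern.

I would make three checks before writing:

- Compare the proxies where they occur together or close by. Macrofossil sites may cluster in or near the predicted range, which by itself raises sensitivity and lowers specificity. If nearby pollen cores give similar scores, geography explains much of the contrast.

- Rescore the pollen with beech cutoffs of 0.5, 1 and 2%, keeping the map threshold fixed. If sensitivity climbs with the cutoff, the misses are mainly low pollen values, reflecting either transport or small populations.

- Give counts and confidence intervals. With 55 sites divided between presences and absences, the macrofossil figures could easily be uncertain by 15 to 20 percentage points. The true skill statistics, 0.35 for pollen and 0.25 for macrofossils, are unlikely to be distinguishable.

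Then map the disagreements, since that is where any biogeography will show. Securely dated macrofossils outside the predicted range are real model misses, possibly local refuges. A coherent region predicted suitable but lacking beech in both records suggests real overprediction, whether from delayed spread, competition or errors in the simulated climate. That is plausible, as beech was still expanding in Europe at that time.

For the chapter, you could write: "The hindcast showed modest agreement with both records. Sensitivity was higher against macrofossils (0.83 versus 0.64), whereas specificity was higher against pollen (0.71 versus 0.42). This contrast is consistent with incomplete macrofossil detection and regional pollen transport, and may also reflect site distribution. It does not by itself establish that beech occupied a larger or smaller range than predicted."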